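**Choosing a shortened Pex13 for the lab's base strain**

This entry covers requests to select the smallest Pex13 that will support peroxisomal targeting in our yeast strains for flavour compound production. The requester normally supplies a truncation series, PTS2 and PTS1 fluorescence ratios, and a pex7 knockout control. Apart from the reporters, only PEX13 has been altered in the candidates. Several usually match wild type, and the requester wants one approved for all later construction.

Every candidate was scored with its full native supply of Pex7. That reserve can conceal damage which all descendant strains would inherit.

1. Rebuild wild type and the finalists with a tetracycline-responsive riboswitch just ahead of the PEX7 start codon. Partial depletion removes spare capacity, which the knockout cannot assess.
2. Induce all strains identically in oleate medium, starting with 250 µM tetracycline for 16 hours. Blot functionally tagged Pex7, because unequal amounts would distort the ranking.
3. Aim for roughly tenfold less carrier, backing off if wild-type import suffers. This target rests on one motif and needs local calibration.
4. Remeasure both ratios at both levels. A new PTS2 deficit with normal PTS1 identifies a region needed when carrier is limiting.
5. Spin native-expression lysates at 2,000g, then spin the supernatants at 20,000g, and compare pellet with total Pex7. Enrichment that requires Pex18 and Pex21 suggests trapped carrier despite normal images.
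6. Approve the shortest candidate that matches wild type in both tests, since it is the least likely to carry a hidden defect.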